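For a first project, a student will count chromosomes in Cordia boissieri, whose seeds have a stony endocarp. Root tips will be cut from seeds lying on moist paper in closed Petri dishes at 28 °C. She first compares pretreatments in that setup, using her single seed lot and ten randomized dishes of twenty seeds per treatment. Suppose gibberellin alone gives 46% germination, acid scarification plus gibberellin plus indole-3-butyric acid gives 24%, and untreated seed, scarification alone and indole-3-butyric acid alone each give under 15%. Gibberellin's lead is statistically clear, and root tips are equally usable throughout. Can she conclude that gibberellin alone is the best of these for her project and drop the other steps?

What she needs is a supply of usable root tips, so I should judge the comparison by whether it predicts that supply. Ten dishes of twenty make 200 seeds per treatment, giving about 92 germinated seeds with gibberellin, 48 with the combination and fewer than 30 with each of the others. Seeds sharing a dish may not be independent, but the dishes are replicated and randomized, and the lead is statistically clear.

My first hesitation is the stony endocarp, which makes me expect scarification to help. Perhaps the acid injured embryos, or the auxin inhibited radicle growth. The combination changes two things at once, so I cannot tell which, and scarification plus gibberellin without auxin remains untested. But she is asking only which of these treatments is best, and that needs no explanation of why another did worse.

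Could the ranking be peculiar to closed dishes? Constantly moist paper might favour a different treatment from the one that would win in a nursery bed. That would matter if she were raising plants in soil, but her root tips will come from the same dishes at the same temperature. Likewise, dormancy varies among seed lots, but she has only one and has tested it directly.

I also wonder whether germination is the right measure, since hormones can change root growth and cell division. The tips are stated to be equally usable across treatments, however, so more germinated seeds means more material for squashes. And although 46% sounds modest, about nine seedlings per dish soon supplies the several individuals and repeated good spreads that a chromosome count requires.

I see no appreciable risk in choosing the simpler treatment. She can conclude that gibberellin alone is the best of those tested for her seed lot and setup, drop the acid and indole-3-butyric acid, and get on with the counts.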